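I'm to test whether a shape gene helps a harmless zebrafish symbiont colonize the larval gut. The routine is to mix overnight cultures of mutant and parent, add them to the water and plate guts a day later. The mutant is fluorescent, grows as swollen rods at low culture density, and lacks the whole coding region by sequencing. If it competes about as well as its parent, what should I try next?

Most people would suspect an incomplete knockout, but the entire coding region is gone. What bothers me is that every cell enters the test after the same long wait. Waiting changes living things, and the change can persist into the assay. Rat insulin-producing cells left a week without serum can stay alive yet, for unknown reasons, stop dividing in response to glucocorticoids, so an active drug looks useless.

My waiting period is the night in the shaker. If the swelling disappears by morning, I could be delivering the mutant at its sturdiest and underrating the gene. In mice, stationary inocula can mask a large defect in a shape mutant. In fish, that's only a suspicion.

So before writing the gene off, I'll image both strains in both phases and compete an exponential pair alongside a stationary pair. I'll harvest by each strain's growth curve, equalize viable doses and time in the water, and correct recovered ratios for plated inputs. Masking should show up as a lower competitive index in the exponential arm.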